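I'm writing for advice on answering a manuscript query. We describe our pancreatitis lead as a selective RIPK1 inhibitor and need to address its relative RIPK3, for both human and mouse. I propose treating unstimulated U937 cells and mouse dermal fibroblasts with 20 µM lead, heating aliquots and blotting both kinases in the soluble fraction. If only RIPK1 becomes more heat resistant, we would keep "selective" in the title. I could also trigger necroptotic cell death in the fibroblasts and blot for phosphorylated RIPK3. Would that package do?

I would spend the revision time on purified RIPK3. In both of your cell types, when unstimulated, the standard RIPK3 inhibitor GSK′872 at 20 µM fails to shift RIPK3 detectably on these blots, despite binding the isolated kinase domain. You could therefore get your hoped-for figure even if the lead hits both kinases.

The phosphorylation blot won't close the gap. GSK′872 does block that signal in stimulated fibroblasts, but so does inhibiting RIPK1 upstream, which your lead is meant to do.

Here is the plan I suggest.

1. Keep the cell heating experiment for RIPK1. Dose at 20 µM for an hour and heat for three minutes over 44–52 °C. Use Nec-1s as the reference in fibroblasts and GSK′481 in U937, since each stabilizes RIPK1 there.

2. Obtain both species' RIPK3 kinase domains. Prepare 25 µl reactions with SYPRO Orange dye and either 6.5 µg human or 10 µg mouse protein. Run the lead from 30 µM down in threefold dilutions. Your controls are vehicle and 30 µM GSK′872, which shifts both domains.

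3. Record fluorescence from 25 to 80 °C, climbing 1 °C each minute, and compare melting temperatures with vehicle.

4. Back this up with enzyme activity. For mouse RIPK3, use ADP-Glo with 10 nM enzyme, 10 µM ATP and a four-hour reaction, setting full inhibition with 1 µM GSK′872. Those amounts may need adjusting for the human enzyme, so establish a clear signal that GSK′872 suppresses.

In the manuscript, state that the RIPK3 evidence comes from protein outside cells. If the lead is inactive in both assays while GSK′872 is active in both, say that it probably does not target the RIPK3 kinase domain. If it shifts and inhibits RIPK3, take "selective" out of the title.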